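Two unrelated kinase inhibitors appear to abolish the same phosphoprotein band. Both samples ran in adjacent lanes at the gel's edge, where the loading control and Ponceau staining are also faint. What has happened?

Most likely the edge of the gel transferred poorly, or those two lanes were underloaded. Faint Ponceau and a faint loading control mean that less protein is on the membrane there, so the phosphoprotein may simply have dropped below detection. The inhibitors could still work, but this blot can't tell you.

Look at the Ponceau pattern first. Fading that cuts across lane boundaries, blank patches or a weak neighbouring ladder point to transfer, usually from poor contact, a bubble or worn sponges. If you still have the gel, stain it with Coomassie, since extra protein left at that edge would confirm it. The fix is a fully wetted membrane that covers the whole gel, careful rolling and a snug, evenly compressed stack.

If the faintness is uniform and confined to exactly those lanes, suspect leaking wells or dilute samples. Repeat the protein assay, flush the wells and watch for escaping sample as you load. If the lysates really are dilute, check whether the treated cells detached or died, and shorten the exposure or lower the dose if so.

The quickest decisive test is to rerun the same lysates at equal protein, around 20 µg, with the inhibitor samples in the middle and each beside a vehicle control. Put an extra vehicle sample at the suspect edge and fill empty wells with 1x sample buffer. Check that the Ponceau is even before spending antibody, then probe for both the phosphorylated and total protein. Don't try to rescue the present blot by normalising, because an undetectable band divided by a weak control isn't a reliable measurement.

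If the band returns, it was an artefact. If it stays absent with even Ponceau and unchanged total target, the loss of phosphorylation is real and worth a dose response in fresh cells. If the whole lanes are still faint in the middle, make new lysates with fresh protease and phosphatase inhibitors.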